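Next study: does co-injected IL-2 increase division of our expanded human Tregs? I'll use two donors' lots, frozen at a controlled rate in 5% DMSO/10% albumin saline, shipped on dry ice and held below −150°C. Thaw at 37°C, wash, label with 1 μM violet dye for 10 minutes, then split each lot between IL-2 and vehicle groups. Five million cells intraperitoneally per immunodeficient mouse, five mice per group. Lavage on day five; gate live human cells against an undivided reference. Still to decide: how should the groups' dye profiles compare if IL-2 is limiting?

I'll follow the dye, starting with the cells that take it up. Freezing, shipping and thawing will cost some cells, but each lot is washed and labelled before splitting, so both groups start with the same damage and brightness. Labelling at 1 μM is mild and should leave room to see several divisions. The dye binds cellular proteins and halves at each division. Some is also lost through protein turnover, especially early on, so the undivided reference should be aged for the same five days.

In the mouse, a labelled cell can divide, die or leave the cavity, and lavage recovers only the living residents. Could that selection distort the comparison? Tregs make almost no IL-2, and the host supplies little, so vehicle cells may die more often, while IL-2 may preserve undivided cells. This could blunt the difference, but erasing it would need survival or exit to be strongly biased by generation. I would expect IL-2 to favour dividing cells at least as much, and absolute counts per generation would help distinguish division from survival.

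The IL-2 itself clears within hours, so a single dose will not act for five days. It is, however, delivered directly alongside previously activated cells rich in CD25, which can respond without a fresh priming step. I would expect brief exposure to limit the size of the shift, and would repeat the dosing if you want sustained division. A null result after one dose would not show that IL-2 was already sufficient.

If IL-2 is limiting, I expect the IL-2 group to shift towards lower violet fluorescence, with a smaller undivided fraction and more cells in later generations, probably with more cells recovered too. Vehicle cells should stay closer to the undivided reference, though some may divide. Seeing that shift within each donor's lot would support IL-2 increasing division among the Tregs recovered from the peritoneum.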